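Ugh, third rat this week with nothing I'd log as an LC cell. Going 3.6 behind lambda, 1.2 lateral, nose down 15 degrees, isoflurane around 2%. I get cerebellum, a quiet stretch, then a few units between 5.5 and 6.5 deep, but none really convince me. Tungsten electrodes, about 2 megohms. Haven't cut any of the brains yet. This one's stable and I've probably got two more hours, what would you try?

First I'd ease the isoflurane towards 1.3 to 1.5%, since 2% can blunt the pinch response that makes LC recognisable. Go in small steps, confirming there's no withdrawal reflex, keep the rat at 37°C and allow 15 minutes. Your coordinates and electrode sound reasonable.

Then repeat your best track slowly, pinching the contralateral hindpaw and moving the jaw every 100 microns or so below the quiet stretch. Listen for broad spikes at about 0.5 to 5 Hz with a burst then a pause after the pinch, even in the background hash.

The next suspect is a small targeting error. Jaw-driven activity means mesencephalic trigeminal nucleus, so move 0.2 mm medially. A long quiet stretch without jaw responses suggests you're too medial, so go 0.2 mm laterally. If neither helps, try 0.3 mm rostral, minding the sinus, then caudal. Retract fully between tracks and budget for about five. If even the cerebellar spikes look small, change the electrode now.

Save the last 20 minutes for your best site. If you have clonidine, 10 to 20 micrograms/kg intravenously should strongly inhibit an LC cell. Cell or no cell, make a lesion (about 10 microamps for 15 seconds), perfuse, and cut this brain and the earlier ones before rat four. The tracks should show any consistent offset from your lambda or tilt.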